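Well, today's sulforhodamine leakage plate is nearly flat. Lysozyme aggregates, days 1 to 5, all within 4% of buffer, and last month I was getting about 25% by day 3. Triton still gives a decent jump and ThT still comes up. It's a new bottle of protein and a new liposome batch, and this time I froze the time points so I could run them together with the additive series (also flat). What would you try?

I'd suspect the freezing first, since it can clump or dissociate the small active species while leaving plenty of ThT-positive fibrils. Take a fresh day 3 sample, freeze and thaw half, and run both halves on the new liposomes. If only the fresh half works, assay everything fresh and stagger the starts so the time points finish together.

If both are flat, there are two other candidates:

- The new liposomes may be less sensitive. Triton only shows that they hold dye. Check the anionic lipid fraction and total lipid concentration, since excess lipid lowers percentage release. Try fivefold less lipid, and compare with a batch made from last month's stocks if possible.
- The new lysozyme may aggregate differently, as lots vary in residual salt. Check the pH after dissolving, and aggregate old and new side by side if any remains. If only the old works, dialyse the new protein and repeat.

Today, you could briefly sonicate a thawed day 3 sample and retest it. Restored leakage would suggest clumping and show that the liposomes can respond. Check the raw buffer readings too, since a high baseline means free dye or leaky vesicles.

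The flat additive series tells you nothing yet, so repeat it once the untreated control is back near 25%.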